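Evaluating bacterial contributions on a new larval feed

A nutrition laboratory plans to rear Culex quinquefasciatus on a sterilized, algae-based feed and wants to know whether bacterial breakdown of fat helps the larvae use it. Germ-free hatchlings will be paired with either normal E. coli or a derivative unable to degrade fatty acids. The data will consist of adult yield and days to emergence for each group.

Such a comparison should be made at two starting densities, with most weight on the lower. Equal yields after generous inoculation cannot establish that a pathway is unneeded. In Aedes aegypti fed fish food, about 10⁸ CFU/mL makes β-oxidation knockouts as effective as wild type at producing adults, whereas a sparse start leaves a third to a half of larvae failing to reach adulthood. The effect is not established for Culex or algal feed, which is why the laboratory must look for it directly.

Take 10³ CFU/mL as a provisional lower density, verify it by colony counts, and move upward if the normal strain does not dependably produce adults. Run both strains there and at about 10⁸ CFU/mL, alongside germ-free controls. Enumerate bacteria in successive water samples and in larvae through the fourth instar.

A deficit accompanied by scarce bacteria requires work on growth or colonization, beginning with an intermediate density. A deficit with normal counts should be confirmed by complementation. The laboratory should withhold any verdict that fat breakdown is unnecessary until the lower density also shows no deficit.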